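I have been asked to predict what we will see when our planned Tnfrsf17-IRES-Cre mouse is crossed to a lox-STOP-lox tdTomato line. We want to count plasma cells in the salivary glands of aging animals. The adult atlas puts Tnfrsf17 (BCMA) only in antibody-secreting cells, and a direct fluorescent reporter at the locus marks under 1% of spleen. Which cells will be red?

I should expect nearly all of them, gland epithelium included. Tnfrsf17 is briefly transcribed in 4- to 8-cell embryos, and every descendant of a recombined cell stays marked. Constitutive BCMA-Cre labels the whole animal, although that rests on one line and one sensitive reporter. The direct reporter shows only recent expression. Before proposing another locus, I will read its transcripts stage by stage, from oocyte through early post-implantation. For counting, I will use the direct reporter. Any first Cre litter gets its blood and non-lymphoid tissue compared with Cre-negative reporter littermates.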